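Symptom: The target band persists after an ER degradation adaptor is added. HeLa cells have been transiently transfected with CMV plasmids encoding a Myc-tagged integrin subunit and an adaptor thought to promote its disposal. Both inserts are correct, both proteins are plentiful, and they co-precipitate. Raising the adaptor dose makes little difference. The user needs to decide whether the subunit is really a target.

Possible cause: The substrate is in excess of the cell's capacity to ubiquitinate and extract it. Adding adaptor supplies neither activity, so complexes accumulate.

Remedy: Lower substrate production before changing anything else.

1. Replace the integrin's CMV promoter with SFFV U3. Plasmid dilution alone may leave some cells overproducing it.
2. Survey 50 to 500 ng per well in six-well format, with total DNA fixed.
3. Determine the fraction left by dividing the integrin's with-adaptor/without-adaptor ratio by that of an unrelated Myc-tagged protein in the same backbone.
4. Look for a fraction that declines with expression, which indicates masked degradation. Adopt the lowest quantifiable dose in the range where it flattens.
5. Optimize the adaptor next, avoiding an excess that overrides selectivity.
6. Verify turnover with a chase.

If the band still persists: Report resistance only when a known sensitive substrate is degraded in parallel.

Limits: This explanation is inferred from a single effector and substrate family. Some CMV designs work well, and one that shows no masking in step 4 can be retained.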